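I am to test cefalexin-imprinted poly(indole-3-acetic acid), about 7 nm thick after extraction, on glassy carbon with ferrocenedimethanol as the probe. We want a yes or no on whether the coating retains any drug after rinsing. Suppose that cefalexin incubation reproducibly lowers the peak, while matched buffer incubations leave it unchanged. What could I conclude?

A fast probe behind so slight a barrier gives me pause. When a signal needs only a little access to reach its maximum, much of that access can vanish unnoticed. These extracted films barely hinder ferrocenedimethanol, so it can miss binding that ferricyanide would report.

That may well happen here, but which way would it push me? It makes a real drop smaller. It cannot create a difference between drug and buffer, and I am supposing that I see one. Since nobody is asking how much binds, or whether the imprints are responsible, an understated response gives the same answer.

I'll keep ferrocenedimethanol and, given that result, report that the coating retains cefalexin.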